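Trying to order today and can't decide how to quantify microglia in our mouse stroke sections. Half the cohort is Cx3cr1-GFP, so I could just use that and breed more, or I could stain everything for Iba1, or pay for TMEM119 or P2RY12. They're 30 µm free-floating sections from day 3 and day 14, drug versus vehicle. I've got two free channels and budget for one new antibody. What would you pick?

I'd buy Iba1 and stain the whole cohort. It gives you one measure across every animal, works well in free-floating sections, and stays strong at both time points. The Wako rabbit polyclonal for immunostaining is the usual choice. Iba1 also labels infiltrating macrophages, so report your counts as microglia/macrophages.

The other options suit different aims:

- TMEM119 and P2RY12 both fall in activated microglia near the infarct, so a drug that changes activation could appear to change cell number. P2RY12 would be my next purchase if you want to measure loss of the homeostatic state.
- Cx3cr1-GFP also labels monocytes and macrophages, so breeding more adds no specificity. The common knock-in disrupts one Cx3cr1 copy, which can affect stroke responses, so check that genotypes are balanced across treatments.
- If resident versus recruited cells is the main question, plan a future cohort with Cx3cr1-CreER and a reporter, giving tamoxifen about four weeks before stroke so labelled monocytes are replaced.

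Block for an hour in 5% normal serum with 0.3% Triton, incubate with Iba1 at 1:1000 overnight at 4°C, then use the secondary at 1:500 for two hours. Put Iba1 in far red, because infarct autofluorescence is troublesome by day 14, and include a lesioned section without primary. Use the other channel for something you already own, such as NeuN or GFAP to define the border, or CD68 for phagocytic activity, raised in a different host.

Image four to six matched sections per mouse as confocal stacks with fixed settings, sampling core, peri-infarct and contralateral tissue. Count Iba1-positive cell bodies with DAPI, blind to treatment, and use area fraction where cells are too packed to separate. Analyse by mouse and record infarct size, since a smaller lesion alone can reduce the response. Your GFP animals provide a free check on the staining, as the two signals should largely overlap.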